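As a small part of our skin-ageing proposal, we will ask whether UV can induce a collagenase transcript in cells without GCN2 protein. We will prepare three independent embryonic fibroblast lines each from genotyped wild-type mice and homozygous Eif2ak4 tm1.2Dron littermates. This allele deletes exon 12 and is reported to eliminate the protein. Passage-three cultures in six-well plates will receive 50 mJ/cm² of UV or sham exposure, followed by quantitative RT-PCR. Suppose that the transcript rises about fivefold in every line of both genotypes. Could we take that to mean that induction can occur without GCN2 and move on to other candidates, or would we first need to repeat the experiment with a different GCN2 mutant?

We are making a narrow claim here, that induction can happen when GCN2 is missing. We don't need equal responses in the two genotypes, or proof that GCN2 never contributes. A fivefold rise in three independently derived mutant lines, each against its own sham, is well beyond ordinary PCR noise and hard to blame on one odd embryo.

If we were eventually proved wrong, the likeliest weak point would be our trust that the allele is a null. Deleting one exon can leave a shortened product through altered splicing, and genotyping wouldn't reveal that. But exon 12 encodes an essential part of the kinase domain, so any surviving product should be unable to phosphorylate eIF2α. To explain our result, a fragment would have to persist despite the reported protein loss, act without kinase activity, and support the entire normal response in every line. Nothing we have points to that chain of events, and it is too remote to justify another mutant for a small part of a proposal.

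Could the cells have adapted, with PERK or another stress pathway taking over? They could, but that would still be induction without GCN2. UV also has a familiar route to collagenase transcription through MAP kinases and AP-1, so the outcome needs no unusual explanation. Damage can lower reference transcripts and inflate a ratio, although manufacturing the whole effect would take a shift of over two cycles, which we'd see in routine readings at equal RNA input. Embryonic mouse fibroblasts aren't ageing human skin, but our question doesn't require them to be.

We can conclude, with good confidence, that UV can induce this transcript without GCN2 in these fibroblasts at this dose. Let's move on to the other candidates without repeating the experiment in a different mutant.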